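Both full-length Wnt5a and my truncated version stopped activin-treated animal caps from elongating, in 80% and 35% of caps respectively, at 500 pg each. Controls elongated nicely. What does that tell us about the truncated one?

Your truncated Wnt5a probably retains some activity, but this result can't tell you whether it is a weak agonist or a dominant negative. Convergent extension needs the right level of Wnt/PCP signaling, so both too much and too little stop caps from elongating. The 35% also needs to hold up against your control failure rate, ideally over three clutches with 20 or more caps per group.

The most useful next experiment is coinjection. Titrate full-length Wnt5a to a dose that blocks about half the caps, then add the truncated RNA at 1:1, 3:1 and 5:1, with each RNA alone alongside and the total balanced with GFP RNA.

- If it is a weak agonist, it should add to the block, and mimic the full-length protein at higher doses.
- If it is a dominant negative, it should restore elongation at some ratio, though an excess may block it again. This is plausible if you removed the C terminus, as in the classic dominant negative Wnts.
- If it is simply made or secreted poorly, the protein could be fully active. Compare identically tagged versions on a blot, remembering that 500 pg of the shorter RNA contains more molecules. If it is scarce and you want an inhibitor, try a couple of nearby endpoints, since the exact cut may affect how much protein accumulates.
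- If the effect is nonspecific, 500 pg of an unrelated secreted protein's RNA should do much the same, and you may see caps shedding cells.

Keep some sibling caps for RT-PCR, checking Xbra at about stage 11 and muscle actin when you score. Normal levels mean you have affected movement, whereas reduced levels point to impaired mesoderm induction. Measuring length to width ratios blind will also reveal partial rescue that yes or no scoring misses.

If the coinjection is ambiguous, use a readout that has a direction, such as an ATF2 luciferase reporter or Dishevelled phosphorylation. An agonist should raise the signal on its own, while a dominant negative should lower the response to full-length Wnt5a.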